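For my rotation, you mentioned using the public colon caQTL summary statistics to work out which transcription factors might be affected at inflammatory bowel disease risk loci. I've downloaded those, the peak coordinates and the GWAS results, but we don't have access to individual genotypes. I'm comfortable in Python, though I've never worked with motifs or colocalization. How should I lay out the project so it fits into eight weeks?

Colocalize first, then score motifs at the shared signals. Summary statistics are enough.

1. In weeks 1 and 2, harmonize builds and effect alleles, and take one locus through to the end. Confirm that the caQTL files include nonsignificant SNPs; otherwise, fall back on overlap with published IBD credible sets.
2. In weeks 3 and 4, run R's coloc.abf, which needs no LD but assumes one causal variant. Keep peaks with PP.H4 above 0.8.
3. In weeks 5 and 6, score credible variants within those peaks using motifbreakR and JASPAR, checking whether motif strength tracks accessibility across all caQTLs. Pooling can hide cell-specific factors, so if time allows, compare motif disruption between caQTLs and nonsignificant SNPs, restricting both to each cell type's regions from public colon single-cell ATAC.
4. In weeks 7 and 8, check colon expression, vary the coloc priors and write up.

Aim for a short ranked list of loci, variants and factor families, since relatives share motifs.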